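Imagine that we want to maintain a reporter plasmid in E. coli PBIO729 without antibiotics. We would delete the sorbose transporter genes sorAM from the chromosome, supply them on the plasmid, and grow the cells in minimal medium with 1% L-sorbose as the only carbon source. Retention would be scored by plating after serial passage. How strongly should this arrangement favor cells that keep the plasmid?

Let carriers grow at rate a and plasmid-free cells at rate b. Neglecting fresh losses, their ratio follows R(t) = R(0)exp[(a − b)t]. Strict dependence on the plasmid requires b ≤ 0.

Without sorAM, this strain still grows on 1% sorbose, probably through other phosphotransferase systems, so b stays positive. Without the reductase gene sorE, growth stops and the requirement is met. Sorbose also inhibits sorE mutants in broth, so enrichment there cannot be assigned wholly to nutrition.

We therefore delete chromosomal sorE, put sorE on the plasmid, and verify rescue before passaging.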